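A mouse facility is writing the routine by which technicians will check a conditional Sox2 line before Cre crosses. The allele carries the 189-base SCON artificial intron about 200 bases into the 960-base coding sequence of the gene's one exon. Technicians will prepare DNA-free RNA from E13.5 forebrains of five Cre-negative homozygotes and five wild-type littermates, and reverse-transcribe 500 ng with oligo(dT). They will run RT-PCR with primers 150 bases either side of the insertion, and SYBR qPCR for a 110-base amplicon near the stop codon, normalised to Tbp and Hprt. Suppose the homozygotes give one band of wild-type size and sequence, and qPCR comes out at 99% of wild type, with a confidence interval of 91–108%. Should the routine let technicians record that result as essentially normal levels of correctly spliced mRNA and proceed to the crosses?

The qPCR amplicon lies far downstream of the insertion and counts spliced and unspliced RNA alike, so the issue is whether that 99% could hide much faulty message. Retaining the intron would give an RT-PCR product of about 489 bases instead of 300. A very long intron could fail to amplify and a very short one could merge with the normal band, but this product should both amplify and resolve easily. The shorter product's advantage might conceal a trace of retention, but hardly a substantial fraction.

Could faulty transcripts be degraded before you see them? Then the total would fall, and homozygotes have no wild-type allele to cover the loss, yet your interval stops at 91%. Even if feedback had raised transcription to compensate, the level of correct message would still be normal, which is all the record claims. Nearby cryptic splicing would alter the band's size or sequence. Splicing that removed a primer site could escape, but it would have to compete with the cassette's own sites, which demonstrably work, and nothing here suggests it.

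Genomic DNA is a natural worry with a single-exon gene, but the RNA is DNA-free, and homozygote DNA would give the longer band anyway. Too much RNA could saturate reverse transcription and too little would make it noisy, whereas 500 ng is comfortably within the usual range. Oligo(dT) favours the 3′ end, but the junction product shows that cDNA reaches the insertion. Sox2 is also abundant in E13.5 forebrain, and littermates with two reference genes make a sound comparison.

The two assays therefore cover each other's main weaknesses, one establishing the splice and the other the amount. I am confident that the routine can let technicians record essentially normal levels of correctly spliced mRNA and proceed to the crosses.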